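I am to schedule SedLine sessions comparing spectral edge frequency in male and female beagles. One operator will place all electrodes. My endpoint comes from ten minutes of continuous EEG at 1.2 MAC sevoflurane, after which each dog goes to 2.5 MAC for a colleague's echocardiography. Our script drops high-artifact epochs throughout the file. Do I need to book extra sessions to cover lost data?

Variation in placement between operators would be the familiar concern, but we have only one. I do pause at running a quality filter across a record in which the real signal will nearly cease, because such filters may delete valid quiet periods selectively. SedLine sometimes treats heavy suppression in a still dog as artifact, so the script could well remove much of the 2.5 MAC stretch and understate its suppression.

To affect my answer, though, those deletions would have to fall inside my analysis window. That window closes before the dose goes up, and my colleague's measurements come from ultrasound. Even losing every deep epoch would leave my comparison unchanged.

Continuous anesthetic EEG should attract almost no flags. I'll book one session per dog, run the script as it stands, and take each dog's mean from its ten-minute window.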